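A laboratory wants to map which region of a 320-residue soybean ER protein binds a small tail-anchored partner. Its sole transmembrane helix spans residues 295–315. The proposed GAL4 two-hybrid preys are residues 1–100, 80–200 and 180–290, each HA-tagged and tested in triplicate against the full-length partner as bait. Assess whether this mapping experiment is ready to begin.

Model answer. Dividing a protein into pieces assumes that its binding site works in isolation. Where binding draws on neighbouring parts, for additional contacts or for the right conformation, every piece can test negative. Antibody mapping meets this difficulty when a nanobody recognises two partnered histones: each purified histone gives a blank lane, although the target is made of nothing else.

All three preys lack residues 291–320. That region may itself bind the partner, or may position the rest of the protein. The laboratory could obtain three blanks and either doubt the interaction or wrongly exclude a region that contributes to it.

The design needs revising. Nuclear reporters do not oblige one to remove membrane anchors: tail-anchored ER proteins can interact selectively in standard GAL4 two-hybrid, and cutting off the prey's anchor can destroy the signal. The primary prey should be residues 1–320, with the activation domain at its N-terminus and its own stop codon. Test residues 1–290 beside it to assess anchor dependence. If the intact pair grows, map by trimming from the N-terminus while retaining the anchor, for example with residues 80–320, 180–320 and 280–320. Check expression, and test every prey against an unrelated tail-anchored ER bait, because shortened proteins can acquire partners that the whole protein lacks.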